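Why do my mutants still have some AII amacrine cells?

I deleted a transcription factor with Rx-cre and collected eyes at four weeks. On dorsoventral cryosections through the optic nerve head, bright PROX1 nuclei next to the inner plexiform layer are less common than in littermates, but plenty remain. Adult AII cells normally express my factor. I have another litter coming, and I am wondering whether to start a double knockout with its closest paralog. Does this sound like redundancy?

Partial losses like this can arise when some progenitors never recombine and go on to make normal neurons. Rx-cre can be complete nasally and mosaic elsewhere, so your section plane may bypass the only fully mutant tissue.

For a cell-autonomous effect, observed loss is roughly true loss times the fraction recombined. If half the progenitors recombine, even an absolute requirement removes only about half the cells.

Before breeding anything, co-stain spare slides for PROX1 and your factor. AII cells that contain the factor escaped deletion and say nothing about redundancy. Those lacking it show that the type can persist without it, which would make the paralog worth pursuing.

With the next litter, mark orientation before removing the eyes and note left or right. Stain some wholemounts for the factor, since the nasal pattern is a qualitative finding from one colony and yours may differ. If it holds, cut nasotemporally and compare nasal fields with nasal control fields equally far from the nerve head. Present temporal counts separately, and confirm the loss with a second AII marker.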